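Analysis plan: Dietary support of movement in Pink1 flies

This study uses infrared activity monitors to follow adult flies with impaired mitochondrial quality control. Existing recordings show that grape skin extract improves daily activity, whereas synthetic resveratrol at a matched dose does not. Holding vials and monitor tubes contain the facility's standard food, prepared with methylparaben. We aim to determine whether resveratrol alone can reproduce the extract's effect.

A comparison on standard food alone could give a false negative. Methylparaben can harm mitochondria and may interact with a synthetic preparation, even though all groups receive it and the extract works.

We will therefore cross three supplements (vehicle, resveratrol and extract) with methylparaben present or absent, in mutants and healthy controls. Assignments will apply to both vials and tubes. Dose, solvent and delivery will stay constant, food will be fresh, and microbial growth will be logged.

The outcome will be mean daily beam crossings, with independent holding vials as replicates. Within each food and genotype, benefit equals supplemented activity minus vehicle activity. The primary contrast is resveratrol's benefit in mutants without methylparaben minus its benefit with methylparaben, reported with a confidence interval. Reduced activity in supplemented healthy flies will flag possible adverse effects.

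Benefit on preservative-free food will support sufficiency under those conditions and prompt comparison with the extract. Reformulation will be considered only if resveratrol still fails. Masking is documented only for survival in one mutant, so this contrast tests whether it extends to movement.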